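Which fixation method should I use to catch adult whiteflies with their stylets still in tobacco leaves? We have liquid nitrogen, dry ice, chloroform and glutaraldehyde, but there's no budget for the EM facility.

Use liquid nitrogen, followed by freeze substitution in ethanol on dry ice. Glutaraldehyde acts too slowly to prevent withdrawal, and chloroform is less dependable than freezing. You won't need EM.

1. Clip-cage 20 to 30 adults on a leaf underside for a few hours, with that surface facing down. Prechill tubes of 95 to 100% ethanol on dry ice.
2. Ease off the cage, let them settle, then pour nitrogen onto the upper surface while they hang beneath. A direct stream can knock them off and pull out their stylets. Use eye protection and good ventilation.
3. Transfer pieces about 5 mm across into the ethanol with chilled forceps, without letting them thaw. Let any nitrogen boil off before capping.
4. Keep the tubes buried in dry ice for 48 to 72 hours, move them to −20 °C overnight, then warm gradually.
5. Rehydrate stepwise and clear the pieces, or cut thick hand sections beside each insect.
6. Try 0.1 to 0.2% acid fuchsin to show the sheaths in brightfield. If you can borrow a confocal, stylet autofluorescence helps locate the tips.

Adults detach easily, so freeze at least three times as many as you need and change solutions by pipette in the same tube. Check stylet retention in a small batch first, since thick tobacco leaves may freeze through too slowly. If few stay in, try a thinner leaf or plunge the attached leaf instead. Should that fail too, staining sheaths alone will still show where they probed, though not where the tips were at that moment.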